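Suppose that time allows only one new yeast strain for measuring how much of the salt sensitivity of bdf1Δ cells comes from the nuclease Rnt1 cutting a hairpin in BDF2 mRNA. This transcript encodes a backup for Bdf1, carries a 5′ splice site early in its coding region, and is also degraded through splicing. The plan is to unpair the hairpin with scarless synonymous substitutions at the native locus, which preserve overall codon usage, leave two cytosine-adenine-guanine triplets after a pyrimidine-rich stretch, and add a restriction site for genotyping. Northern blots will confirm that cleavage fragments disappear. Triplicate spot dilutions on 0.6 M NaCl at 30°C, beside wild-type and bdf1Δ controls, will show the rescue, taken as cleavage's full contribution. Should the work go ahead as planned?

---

The rescue will equal the contribution of cleavage only if the substitutions change nothing else that matters about BDF2. Synonymous changes keep the protein intact, and with codon usage preserved, a short recoded patch should barely alter translation. Scarless editing leaves the promoter and untranslated regions alone, and the restriction site is harmless as a genotyping tool. Spot dilutions are coarse, but can distinguish little rescue from most of it, assuming the edit is made in the bdf1Δ background.

Silent recoding is usually safe in yeast because most coding regions never engage the spliceosome. This one does. It already has a 5′ splice site near its start, and splicing destroys the message. A pyrimidine-rich stretch followed by cytosine-adenine-guanine is just what a 3′ splice site looks like, and the design leaves two candidates downstream of that donor. Pairing can hide such sites, so opening the hairpin could expose them even if they were there before. They would need a usable branch point a short distance upstream, which I cannot establish from this description, but the transcript evidently has one somewhere.

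If either acceptor works, the edit could remove one decay route while strengthening the other. Less intact mRNA would accumulate than cleavage loss alone should give, Bdf2 would compensate less, and weak rescue would be read as a minor role for Rnt1. Would the controls reveal that? Cleavage fragments would disappear either way, spliced products might decay too quickly to show on the Northern, and neither control strain carries the edit. With only one strain, there is no independent allele to expose the discrepancy.

I would revise the design before building it. Extra splicing is far from certain, but plausible enough to undermine the measurement. Choose substitutions that unpair the hairpin without leaving acceptor-like triplets there, including within the restriction site. Then compare splice products in the edited strain and its bdf1Δ parent under salt by RT-PCR before assigning the rescue to cleavage.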